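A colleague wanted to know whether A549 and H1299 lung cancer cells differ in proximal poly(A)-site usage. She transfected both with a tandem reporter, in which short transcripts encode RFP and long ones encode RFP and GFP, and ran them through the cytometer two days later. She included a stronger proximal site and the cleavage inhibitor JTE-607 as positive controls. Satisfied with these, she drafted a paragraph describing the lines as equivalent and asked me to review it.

Most people would start with a two-day transfection, just as she did, but it cannot establish that the lines are equivalent. A reporter on free plasmid can mask a difference that endogenous genes show. Her controls test whether it senses site strength and inhibition within a line, and it can pass both while failing to distinguish lines.

I recommend putting the same reporter into the genome. She should clone it between piggyBac repeats under doxycycline control, supply rtTA and a selection marker, and co-transfect with transposase. Each line needs three independent pools, plus three carrying a control without the proximal site. After about two weeks of selection, when an unselected culture given no transposase no longer fluoresces on induction, she can induce for 48 hours. The score is median log2(RFP/GFP) in RFP-positive cells, minus that line's control value.

Using less plasmid is not an established substitute, since the cause of the masking is unknown. The evidence for integration is itself narrow, so she should check the direction against endogenous isoform ratios before rewriting her paragraph.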